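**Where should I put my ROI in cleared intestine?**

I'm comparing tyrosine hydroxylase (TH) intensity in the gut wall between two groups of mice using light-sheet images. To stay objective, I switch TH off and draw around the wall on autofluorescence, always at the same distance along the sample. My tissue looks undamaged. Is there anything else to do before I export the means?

**Best answer:** Switching TH off hides two things you need to see. One is whether the myenteric plexus is still there, since it can peel off with the outer muscle and leave convincingly normal tissue. The other is bright mesenteric axon bundles hugging the wall.

Blind the filenames instead. Make 3D surfaces of both channels, spin them to spot gaps in the muscle, and restrict your ROI to wall with both plexuses unbroken, minus mucosa and lumen. Carve out the bundles by their route. Export means from both ROIs, because these biases haven't been sized.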